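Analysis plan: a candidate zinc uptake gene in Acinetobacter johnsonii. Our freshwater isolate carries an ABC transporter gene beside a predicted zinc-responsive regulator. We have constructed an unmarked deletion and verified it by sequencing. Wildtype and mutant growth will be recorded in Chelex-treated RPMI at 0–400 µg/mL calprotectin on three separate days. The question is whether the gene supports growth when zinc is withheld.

Supply 25 µM manganese, and add no zinc, throughout the dose series used for the primary comparison. Without that excess, calprotectin deprives cells of both metals, wildtype falters alongside the mutant, and a true difference may shrink to nothing. The series lacking both supplements serves only as a control.

Score a defect if the mutant is more sensitive with manganese alone and recovers when zinc is included. Reports from other laboratories are inconsistent, so confirm beforehand that this isolate tolerates the manganese and that the chosen doses and timing suit it.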